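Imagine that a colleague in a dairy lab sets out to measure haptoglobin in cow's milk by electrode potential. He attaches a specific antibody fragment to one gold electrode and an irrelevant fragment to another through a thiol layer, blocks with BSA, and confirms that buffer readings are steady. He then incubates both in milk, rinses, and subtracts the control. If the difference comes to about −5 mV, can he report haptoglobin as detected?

He cannot report it yet. Some nanobody control electrodes climb in potential after contact with nontarget proteins, even with BSA blocking and a rinse. If his control did that alone, subtraction could yield the whole difference without any haptoglobin. Steady buffer readings leave this open, because they involve no protein.

He should look at the two electrodes separately, then test controls from a single batch with repeated blanks followed by haptoglobin-free milk proteins and rinsing. Some should be fresh, some held overnight in PBS, and some held overnight at 4 °C in 10 nM lysozyme in 1× PBS. That last treatment has not been validated for his fragments, but it is the one to try first.

Fresh controls that stay within blank scatter need no soak. Otherwise, he should choose PBS if both soaks remove the shift, or lysozyme if it alone does. Drifting blanks or failure of both soaks would call for examining layer stability and trying other blockers.

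He should then prepare both electrodes the chosen way, confirm the response to a haptoglobin standard, and measure the milk again.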